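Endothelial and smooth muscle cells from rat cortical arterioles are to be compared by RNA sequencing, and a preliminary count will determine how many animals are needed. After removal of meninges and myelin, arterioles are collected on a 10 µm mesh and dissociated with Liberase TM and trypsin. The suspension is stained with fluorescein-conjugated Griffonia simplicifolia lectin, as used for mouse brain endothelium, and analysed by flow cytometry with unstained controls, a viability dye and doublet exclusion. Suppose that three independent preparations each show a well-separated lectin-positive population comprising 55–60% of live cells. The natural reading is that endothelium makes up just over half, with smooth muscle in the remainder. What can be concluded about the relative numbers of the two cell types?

The measured quantity is the fraction of live, single, recovered cells that bind the lectin. Converting it into a ratio of cell types requires that positive cells be endothelial and negative cells be smooth muscle.

Several artefacts are already covered. Unstained controls account for autofluorescence, the viability dye removes nonspecifically stained dead cells, and doublet exclusion limits endothelial cells stuck to their neighbours. Three concordant preparations show reproducibility, although any error of identity would recur in all three.

Proteolysis could strip lectin-binding glycoproteins. The well-separated peak shows that ample binding survives on some cells, but it does not establish which cells they are.

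That depends on specificity. The lectin recognises sugars, chiefly terminal α-galactose in the case of isolectin B4, and their distribution varies with species and tissue. Successful use on mouse brain endothelium therefore does not validate it for digested rat arterioles. It also binds rat microglia and macrophages, and perivascular macrophages lie along these vessels even after the meninges are removed. Nothing stated excludes binding to some rat smooth muscle cells either. Any of these could sit within a clean positive peak.

The negative fraction has no identifying marker at all. Besides smooth muscle, it may contain fibroblasts, pericytes and glia. A 10 µm mesh can also retain branched capillary fragments, adding both pericytes and non-arteriolar endothelium.

These uncertainties are large enough to matter. For illustration, if a quarter of the positive cells were smooth muscle, an apparent 58:42 split would become about 44:56. If instead half the negative cells were other types, the ratio would approach three to one. The first error would also contaminate the endothelial RNA profile. Unequal release and survival during digestion further separate either ratio from that in the intact vessel, although recovered yield is what determines animal numbers.

Thus 55–60% of recovered live cells bind the lectin, and the relative numbers of endothelial and smooth muscle cells remain undetermined. Before animal numbers are fixed, one further preparation should be stained with the lectin, then fixed and co-stained with rat-validated antibodies to endothelial ERG and smooth muscle α-actin. This will test the proposed sorting gate, and the study should be sized on the absolute yield per animal of the scarcer identified type.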